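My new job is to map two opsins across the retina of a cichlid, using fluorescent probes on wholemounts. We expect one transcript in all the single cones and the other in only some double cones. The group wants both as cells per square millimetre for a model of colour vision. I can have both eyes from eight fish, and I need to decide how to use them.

I shouldn't hybridize all sixteen eyes. In the anemonefish Amphiprion akindynos, labelled cell counts generally give lower densities and less consistent maps than counts by shape in unhybridized retinas. That evidence is qualitative and may not carry over to a cichlid, but an undercount would feed straight into our model, so I need a check.

1. I'll hybridize one eye per fish and keep its partner fixed but unhybridized.
2. I'll establish which cones carry each transcript. The check needs a probe that fills a cone type, which the single cone probe should do.
3. I'll count single cones in both brightfield and fluorescence in the same hybridized fields. I must include dim regions as well as bright ones, or I'll flatter the labelling.
4. I'll count matching fields in the partner eye. To allow for shrinkage, I'll multiply each hybridized density by the tissue's area after processing divided by its area before.
5. If brightfield density is below the partner's, that points to lost cells, and I'll rely on the unhybridized eye. If only fluorescence is low, that points to missed cells, and I'll improve the labelling or count whole cone types in brightfield. If everything agrees, I can use that probe's densities directly.
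6. Shape won't reveal which double cones carry the second opsin, so I'll map its label in several fish, cell by cell if it's very rare. A repeated pattern is more credible, but won't validate the absolute numbers.
7. If a shortfall persists, I'll first try multiplying local morphological double cone density by the fraction of double cones labelled in a matching, well-labelled field. I don't know how accurate that correction is, so I'll call the result an estimate.

I'll reserve one eye from every fish at dissection, and release no densities until the paired counts are done.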